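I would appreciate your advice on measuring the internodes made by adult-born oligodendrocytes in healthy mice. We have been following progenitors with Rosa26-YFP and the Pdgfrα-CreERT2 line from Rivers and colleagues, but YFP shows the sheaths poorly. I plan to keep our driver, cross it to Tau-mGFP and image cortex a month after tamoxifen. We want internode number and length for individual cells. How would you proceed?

Keep your driver and make the reporter swap. The combination that raises concern is Tau-mGFP with the highly efficient Kang BAC Pdgfrα-CreER line, which can yield labeling too widespread to pick out cells. Yours is the separate Rivers line, which is suitable for this reporter. Its partial recombination is also useful when you need to tell one cell's sheaths from its neighbor's.

Induce with your established tamoxifen schedule. As for any new cross, examine the first animals at days 7 and 30, including vehicle-treated and Cre-negative littermates, and stain for GFP and PDGFRα.

Some green cells will be PDGFRα-positive progenitors, and others will have lost PDGFRα without yet forming internodes. Both are normal. For your measurements, select cells that have internodes and whose arbors lie within the section. Collect confocal stacks from matched cortical regions, trace each sheath, and record the number and lengths for each cell. Summarize the values by mouse. Myelinating cells will probably be a minority of labeled cortical cells at one month, so allow several sections per animal.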